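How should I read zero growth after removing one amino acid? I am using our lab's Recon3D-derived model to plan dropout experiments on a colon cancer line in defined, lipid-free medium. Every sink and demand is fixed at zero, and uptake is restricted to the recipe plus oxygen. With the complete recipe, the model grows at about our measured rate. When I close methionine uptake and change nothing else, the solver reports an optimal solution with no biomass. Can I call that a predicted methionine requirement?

Yes, report it as a predicted requirement for methionine in this medium.

Zero growth is misleading when unmodified Recon3D 3.01 is run without lipids and with its sinks shut. That network cannot produce its Rtotal acyl placeholders, so it fails even on the complete recipe and needs an acyl-CoA pool linked to all three forms. Your model already grows on the complete lipid-free recipe with every sink shut. It can therefore make whatever lipids its biomass requires, and there is no such gap to patch.

Carry on with the normal dropout analysis. Restore methionine uptake and confirm that growth returns, then reduce the limit in steps to find where it starts to restrict biomass. Reset to the complete medium before testing the next amino acid.

The result also makes biological sense. Protein synthesis consumes methionine, and human cells cannot make it from scratch. Keep the claim specific to your recipe, because a precursor such as homocysteine can change the prediction, and test it with your planned dropout cultures.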